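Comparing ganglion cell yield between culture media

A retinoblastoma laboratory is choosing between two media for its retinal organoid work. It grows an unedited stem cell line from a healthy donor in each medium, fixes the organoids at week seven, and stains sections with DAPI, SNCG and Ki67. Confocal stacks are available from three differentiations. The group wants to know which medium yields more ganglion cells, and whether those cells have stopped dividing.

The ordinary count is appropriate here. SNCG becomes misleading in RB1-deficient human retina, where proliferating cone precursors can express it and must be excluded with a cone marker in the same cell. These organoids come from an unedited healthy line, so that tumor-like population is absent.

Count SNCG-positive cell bodies, matching each to its nucleus through the stack. Divide the number that also carry Ki67 by the total to obtain the cycling fraction. Compare numbers per organoid between media, treating each differentiation as a replicate. The existing slides are sufficient.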